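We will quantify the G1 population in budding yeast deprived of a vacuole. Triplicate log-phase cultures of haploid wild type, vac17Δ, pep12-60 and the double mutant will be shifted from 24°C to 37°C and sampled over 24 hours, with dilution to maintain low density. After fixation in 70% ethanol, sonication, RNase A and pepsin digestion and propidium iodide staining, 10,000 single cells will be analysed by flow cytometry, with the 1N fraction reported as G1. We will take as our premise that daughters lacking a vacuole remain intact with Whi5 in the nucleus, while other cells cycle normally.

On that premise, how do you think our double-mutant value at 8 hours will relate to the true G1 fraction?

I first want to picture the culture at 8 hours. Without Vac17, buds inherit little or no vacuole, and at 37°C the pep12-60 defect prevents them from making a new one. Mothers keep their vacuoles and, on the premise, keep dividing, each time releasing an arrested daughter. Three or four such divisions would leave roughly 75 to 80% arrested cells, with some of the mothers also in G1. The daughters stay intact, so they should reach the cytometer, and dilution removes both types equally.

Could the 1N peak conceal cells that have left G1 and budded without replicating? DNA content alone would not reveal them, and they would need to make up a sizeable share of the daughters to change the reading. But nuclear Whi5 places those daughters before Start, with the transcription that drives both budding and replication still repressed. The other cells cycle normally, so only those briefly between Start and detectable replication are miscounted. That is a small slice of a minority, probably a few percent of the total at most.

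I also wonder whether arrested daughters could be scored outside the peak. Cells that enlarge during arrest can gain background and mitochondrial DNA fluorescence, but the signal would have to move about halfway towards 2N to cause much confusion. After RNase and pepsin treatment, I would expect at most a modest shift at 8 hours, which placing the gate on each sample's own peak will accommodate. Sonication and singlet gating should deal with daughters still stuck to their mothers.

I therefore expect your double-mutant 1N value to track the true G1 fraction closely, within a few percentage points. As a rough estimate, both will be around 75 to 85%, somewhat lower if the temperature-sensitive block takes hold slowly, and clearly above wild type and either single mutant.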